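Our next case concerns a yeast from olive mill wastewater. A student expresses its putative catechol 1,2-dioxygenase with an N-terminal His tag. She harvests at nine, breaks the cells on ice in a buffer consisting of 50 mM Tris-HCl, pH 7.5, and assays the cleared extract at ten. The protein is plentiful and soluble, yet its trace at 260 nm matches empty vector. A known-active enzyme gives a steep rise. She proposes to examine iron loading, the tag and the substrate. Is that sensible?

There are times when I would hold her back. Roche cOmplete EDTA-free protease inhibitor can nearly silence at least one yeast enzyme of this kind, and EDTA, freezing or leaving crude extract in the refrigerator can also hide activity. In those circumstances you repeat the lysis before questioning the protein. But her buffer contained only Tris, and her extract was an hour old. She has no inhibitor to omit and no storage to avoid, so she should go ahead.

First, she addresses iron loading. These enzymes need ferric iron, and a soluble band does not tell you whether the metal is there. She can grow another culture with supplemental iron, and separately incubate fresh extract with a range of low iron concentrations. Each treatment needs its own blank, because iron and catechol form an absorbing complex. More is not necessarily better, since millimolar ferrous salt can inhibit.

Second, she moves the tag to the other end or removes it, and confirms on a gel that the new protein is soluble.

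Third, she measures each preparation promptly, using about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, alongside empty-vector and known-active controls. She subtracts the empty-vector absorbance change per minute at 260 nm and multiplies by the assay volume. Dividing by the product of 16.8, the path length in centimetres and the sample volume gives units per millilitre.

Fourth, she offers related substrates, such as hydroxyquinol, at the wavelength appropriate to each product and with blanks for spontaneous oxidation. Cleavage of hydroxyquinol would not by itself overturn the annotation, because a true catechol dioxygenase may handle both compounds.

Finally, she weighs the outcomes. If iron or a new construct restores catechol cleavage, the gene is functional. If the protein consistently cleaves another substrate while leaving catechol alone, she has grounds to revise the annotation. If nothing works, she reports no detectable activity under the conditions tested.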